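See an immune receptor blocker barely outperform its control DNA strand, and you might dismiss the blocker. But at high doses that supposedly inactive strand can suppress the response too. You would be comparing two inhibitors and mistaking their similarity for failure.

You could misjudge an anti-infective drug in the same way. Its solvent, DMSO mixed with polyethylene glycol, can curb bacteria and inflammation in mice, leaving little room for improvement. Both gaps close because the control moves.

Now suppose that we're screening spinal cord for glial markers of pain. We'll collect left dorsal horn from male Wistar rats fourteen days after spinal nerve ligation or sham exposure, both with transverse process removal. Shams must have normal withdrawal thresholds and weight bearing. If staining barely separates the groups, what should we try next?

Ask what our reference has been through. When it shares an active ingredient with the treatment, whatever that ingredient does cancels out. Our counterpart of the strand and the solvent is deep surgery beside the spine. If that activates glia, we might discard a useful marker, although such masking is unproven. And while you can swap a solvent, a sham has to match the operation, so we must add a group.

What we do know is that these shams can pass both recovery tests and remain hyperalgesic in the operated-side paw. Some labs see it and others don't, so check yours. Bring in age-matched naive rats. Before surgery and on day 14, grade responses from 0, nothing, to 4, licking or biting, at forces up to 100 g. Compare sham and naive changes in curve area beyond the preoperative threshold. Collect naive tissue regardless, and if shams show an excess, consider harvesting at four weeks.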